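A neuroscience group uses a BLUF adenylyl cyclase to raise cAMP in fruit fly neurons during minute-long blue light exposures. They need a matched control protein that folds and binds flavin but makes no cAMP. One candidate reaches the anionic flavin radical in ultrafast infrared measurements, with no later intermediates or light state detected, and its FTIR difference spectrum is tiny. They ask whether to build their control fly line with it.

**What could go wrong if they build the line now?**

The control might make cAMP about as efficiently as the original enzyme. Both lines could then respond to light, and the group would wrongly dismiss a real cAMP effect as an illumination artifact.

**How could two spectra both overlook that?**

Each may fail in a separate way. Ultrafast spectroscopy sees what one flash achieves, whereas a minute of light lets inefficient activation add up. The FTIR subtraction hides any enzyme that is switched on before exposure, so a tiny signal cannot certify the ultrafast result as a loss of function. These explanations are plausible but unquantified, and the frequency of the problem is unknown.

**What should the candidate have to pass?**

First, check its visible spectrum under prolonged light, and treat even a slight red shift as a warning. Then, most importantly, measure cAMP formation beside wild type at several ATP concentrations, both in darkness and under the intended exposure. Accept it only if both absolute rates are negligible. Low fold activation is insufficient, because an always-active enzyme gives that too.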